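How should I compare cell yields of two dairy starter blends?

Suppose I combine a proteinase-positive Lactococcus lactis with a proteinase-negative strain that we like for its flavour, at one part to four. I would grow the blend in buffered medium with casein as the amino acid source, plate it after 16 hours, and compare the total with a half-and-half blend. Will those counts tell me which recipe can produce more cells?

They will only tell you which is ahead at 16 hours. If both strains depend on one strain's proteinase, watch for slower or poorer growth as the negative share increases. Bacillus subtilis on albumin shows this at fixed endpoints, and can stall with roughly four-fifths non-producers. Results aren't uniform between labs, though, and on scarce protein some mixtures beat pure producers, so measure your own pair.

Give every tube the same positive inoculum. Add negative cells to make 0, 20, 50 and 80% of the total, in replicate, at high and low casein. Run controls with free amino acids, where failure would point toward antagonism or faulty setup. Count until each curve plateaus, and hold non-growing tubes well after the positive-only culture finishes. If a blend stays low, use more of the positive strain.

Is that certain to work? No. A producer majority restores growth in the Bacillus compartment assay, but in your starter it is simply the first adjustment to try.

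Keep one-to-four if it keeps up, incubate longer if it catches up, and otherwise move to a producer-rich blend and recount.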